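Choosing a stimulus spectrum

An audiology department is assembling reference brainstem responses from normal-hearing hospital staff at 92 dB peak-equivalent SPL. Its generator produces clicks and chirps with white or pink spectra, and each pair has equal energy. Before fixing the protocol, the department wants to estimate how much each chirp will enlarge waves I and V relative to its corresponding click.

Latency correction alone overpredicts the benefit. At this level, chirps reduce basal output, apparently by desynchronizing on- and off-frequency excitation. A pink spectrum increases this penalty while leaving proportional apical gain similar. White should therefore yield more benefit for both waves.

This expectation is provisional. To verify it, record all four stimuli unmasked and under spectrally matched highpass noise at 0.5, 1, 2, 4 and 8 kHz. Difference adjacent conditions, align click and chirp within bands, and integrate each wave's absolute amplitude. Negative basal values of 100 × (chirp − click)/click expose the penalty.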